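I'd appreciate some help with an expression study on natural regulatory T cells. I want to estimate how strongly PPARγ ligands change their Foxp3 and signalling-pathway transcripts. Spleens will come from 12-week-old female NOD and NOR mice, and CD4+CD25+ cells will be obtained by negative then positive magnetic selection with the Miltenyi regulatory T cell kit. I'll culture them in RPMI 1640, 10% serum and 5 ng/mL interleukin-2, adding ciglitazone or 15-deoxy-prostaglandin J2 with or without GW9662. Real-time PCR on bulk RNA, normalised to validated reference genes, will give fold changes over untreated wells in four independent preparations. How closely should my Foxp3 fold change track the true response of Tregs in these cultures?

Let's write down what goes into the bulk signal. Magnetic CD4+CD25+ selection typically gives roughly 85 to 95% Foxp3-positive cells, and NOD spleens may contribute some activated conventional T cells. Those contaminants supply reference RNA but almost no Foxp3. If Tregs provide 90% of the RNA in both treated and untreated wells, we multiply both measurements by 0.9, and the factor cancels. A true twofold response still reads as twofold. This also holds if NOD and NOR purities differ, because each preparation has its own baseline.

Now let's allow the mixture to change. Both ligands can kill T cells at higher doses, and they might affect the populations unequally. Starting at 90% Tregs, losing every contaminant would raise the signal only about 1.1-fold, while a fall to 80% would lower it by about 11%. A large artefact needs substantial selective death or outgrowth. With IL-2 supporting the Tregs and no T cell receptor stimulus driving expansion, that is unlikely in a short culture at tolerated doses.

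Could the contaminants switch on Foxp3 themselves? Mouse conventional T cells generally need receptor stimulation and TGF-beta to do that efficiently. Even if a tenth of them reached full Treg levels, we would add only about 1% to the signal.

We should therefore expect the Foxp3 fold change to track the average Treg response closely, with a composition bias of roughly 10% or less, comparable to ordinary qPCR variation. A Foxp3 and viability stain at harvest would confirm this and would matter most for changes as small as 1.1- to 1.2-fold. We should be more careful with any signalling transcript expressed much more strongly in the contaminating cells, because their contribution to that signal would no longer be negligible.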